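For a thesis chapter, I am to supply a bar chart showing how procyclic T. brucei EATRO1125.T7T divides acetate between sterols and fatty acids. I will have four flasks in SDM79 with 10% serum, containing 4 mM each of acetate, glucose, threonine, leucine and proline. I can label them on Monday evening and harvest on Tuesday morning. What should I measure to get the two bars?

Most people would reach for 13C-acetate and GC-MS, but that would leave my fatty acid bar at background. With 14C, these cells label both classes about equally, so an empty bar would mean only below detection.

I will give 10^8 cells 10 µCi of [1-14C]acetate in 5 ml for 16 hours, then count methyl esters and sterols after thin-layer chromatography. Dividing dpm by the medium's dpm per nmol of acetate, corrected for splitting and loading, gives incorporation. I will plot that per hour per 10^8 cells and reserve 13C for naming sterols.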